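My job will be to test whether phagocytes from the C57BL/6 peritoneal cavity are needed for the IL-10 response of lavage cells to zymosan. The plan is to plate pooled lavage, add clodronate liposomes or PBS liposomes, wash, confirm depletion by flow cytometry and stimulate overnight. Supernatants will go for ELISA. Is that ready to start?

I'll be reading a population's role from what one agent takes away. If the agent also hits an outside contributor, I'll unknowingly count both. Isradipine possibly does this in kidney tissue, where its block of T-type calcium channels may be scored as L-type dependence.

For liposomes, my worry would be travel. Injected into the cavity, even 0.0625 mg drains into blood and removes most Kupffer cells within a day, and the omentum appears to lose macrophages as well.

That requires a connection to other organs, though, and my cells meet the liposomes only after plating. The donors are never treated. There is no liver or omentum in the well, and every phagocyte killed comes from the lavage I'm asking about.

I'll go ahead with the PBS-liposome control and depletion check already planned.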